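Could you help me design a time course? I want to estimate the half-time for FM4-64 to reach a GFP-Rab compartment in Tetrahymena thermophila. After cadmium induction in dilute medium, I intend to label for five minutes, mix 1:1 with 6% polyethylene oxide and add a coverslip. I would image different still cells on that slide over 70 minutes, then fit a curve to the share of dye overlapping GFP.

With one slide, you can't separate trafficking time from time under the coverslip. That matters because your cells can develop apparent multivesicular phagosomes that take up the dye. On limited, qualitative evidence, they affect more cells as the slide ages, particularly in polyethylene oxide. They would pull late points down if they lack your Rab and could push them up if they carry it, shifting the fitted half-time.

Begin by mounting half a labeled culture while the rest keeps swimming. At roughly 10, 30, 60 and 70 minutes, examine the dye channel in 30–50 cells each from the original slide and a new mount. If the structures are scarce throughout, keep your design. If they are equally frequent in both, check unlabeled, uninduced and polymer-free cells before blaming the mount.

If only the original slide accumulates them, you could restrict the fit to cells with few or none, but that has no established accuracy benefit and may discard real biology. Try fresh mounts from the swimming culture first. Image each promptly, record both slide age and time since labeling, and fit the half-time to those points.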